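Check the gut wall in 3D before measuring its innervation

Cleared neonatal mouse ileum can lack part of its outer wall, including the myenteric plexus, yet look intact by eye and nearly so in micrographs. Choosing a piece that looks undamaged is therefore an unsafe basis for measuring sympathetic innervation by tyrosine hydroxylase (TH) intensity. A 3D surface reconstruction can reveal the loss. Incoming axon bundles also fluoresce intensely in this tissue, an observation based on images rather than measurements of their share of the signal.

Before measuring, reconstruct the tissue surface from autofluorescence in each image stack and inspect it for places where the outer wall is missing and the submucosal plexus lies exposed. Keep only regions with both plexuses complete, then trim incoming bundles, mucosa and gut contents out of the measured volume. Report TH intensity per volume of retained wall. This is a workable way to compare like anatomy across samples, at the cost of manual review and some tissue.

The myenteric plexus lies between the longitudinal and circular muscle, so it is lost when that coat comes away. Sympathetic axons arrive in bundles through the mesentery and supply both plexuses. Losing the plexus may lower measured TH, and including bundles may raise it, but neither effect has been quantified. Because damage also removes dim muscle, intensity per volume could instead change little or even rise. Trimming makes the anatomy comparable either way.

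If your preparation differs, confirm suspected gaps by following the muscle coat through orthogonal slices of the autofluorescence channel.

Hidden damage and bright bundles occur in neonatal mouse ileum cleared by iDISCO, imaged by light-sheet microscopy and reconstructed in Imaris, and the same exclusions are workable in duodenum and jejunum. How often the damage occurs and how it arises are unknown. Adult gut, colon, other species, other markers and other clearing methods are untested, so treat wall integrity there as something to inspect.

By default, inspect every sample in 3D, measure only where both plexuses are complete, and leave incoming bundles outside the measured region.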